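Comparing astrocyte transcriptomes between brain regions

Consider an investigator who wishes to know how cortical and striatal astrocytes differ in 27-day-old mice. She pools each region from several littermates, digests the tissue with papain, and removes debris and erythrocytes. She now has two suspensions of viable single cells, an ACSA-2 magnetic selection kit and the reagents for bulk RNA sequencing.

Two separations are needed, and their order matters. She should first incubate with anti-O4 beads, pass each suspension through a magnetized column, and collect the effluent and washes. Only these cells receive ACSA-2 beads. Direct selection can give just three-fifths astrocytes, with most of the remainder being oligodendrocyte-lineage cells that debris removal leaves behind. Prior depletion gives nearer 85%, with roughly 6% still O4-positive. These are lightly tested planning values, so she should stain depleted and undepleted portions from each region. Unequal contamination can otherwise pass for regional gene expression.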